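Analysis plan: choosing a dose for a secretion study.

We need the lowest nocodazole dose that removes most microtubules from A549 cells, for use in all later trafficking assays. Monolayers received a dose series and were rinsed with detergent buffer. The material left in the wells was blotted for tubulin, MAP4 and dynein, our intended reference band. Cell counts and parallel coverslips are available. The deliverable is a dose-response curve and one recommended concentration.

The natural first move is to divide tubulin by dynein, but that could exaggerate depolymerisation and select too low a dose. Nuclei survive the rinse, and nocodazole can increase retained dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the nuclear envelope. Each band reflects net movement among all retained structures.

We will instead choose the dose from tubulin per cell equivalent, relative to vehicle, and confirm that MAP4 falls. Because dynein's rise may vary with cell type, we will measure it and inspect nuclear rims on extracted coverslips.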